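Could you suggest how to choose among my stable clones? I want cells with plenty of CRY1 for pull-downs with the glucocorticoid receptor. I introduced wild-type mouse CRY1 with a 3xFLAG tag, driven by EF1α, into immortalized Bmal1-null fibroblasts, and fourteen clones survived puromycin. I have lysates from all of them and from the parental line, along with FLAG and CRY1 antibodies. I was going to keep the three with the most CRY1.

Your plan suits these cells. Selecting on abundance becomes unsafe when a repressor can shut down its own supply. With an intact clock loop, added CRY1 inhibits CLOCK-BMAL1, lowering both endogenous CRY1 and the PER proteins that protect it, so a working clone can contain less total CRY1 than its parent.

Your fibroblasts lack BMAL1, however. There is no CLOCK-BMAL1 transcription for the transgene to switch off, so tagged CRY1 should add to what is already there. Screen in the ordinary way.

1. Probe for FLAG and keep clones with a full-length band.
2. Run equal amounts of those lysates beside the parental lysate, and probe for CRY1 at an unsaturated exposure.
3. Add the tagged and endogenous signals, normalize to a total protein stain, and divide by the normalized parental value.
4. Expand the three highest clones that grow normally, and confirm expression after several passages.

Freeze early stocks, and use the parental cells as the negative control in your FLAG pull-downs.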